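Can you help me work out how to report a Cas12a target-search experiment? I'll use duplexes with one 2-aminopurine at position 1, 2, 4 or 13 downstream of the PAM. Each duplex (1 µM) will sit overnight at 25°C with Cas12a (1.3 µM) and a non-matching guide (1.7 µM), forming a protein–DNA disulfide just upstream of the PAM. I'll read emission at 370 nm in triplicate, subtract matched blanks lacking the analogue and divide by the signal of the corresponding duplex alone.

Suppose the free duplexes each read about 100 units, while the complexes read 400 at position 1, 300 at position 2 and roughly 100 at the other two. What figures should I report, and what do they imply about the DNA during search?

Stacking against neighbouring bases quenches 2-aminopurine, so increased emission indicates that the base spends more time unstacked. Dividing by each corresponding free duplex accounts for its starting sequence environment.

Could merely attaching a large protein brighten the probe? A general proximity effect should also reach position 4, only about 0.7 nm along the helix from position 2, yet that signal is unchanged with the same tether. The attachment is also on the far side of the PAM, and bulk alone does little to relieve stacking quenching. Tethering is therefore a poor explanation for such a sharply localised increase.

Report the blank-corrected ratios as **4.0 at position 1, 3.0 at position 2 and about 1.0 at positions 4 and 13**, with standard deviations propagated from the triplicates. These are fluorescence enhancements, not fractions of bases flipped. They imply that searching Cas12a unstacks the first two bases beside the PAM even without a matching guide, consistent with local flipping, while the DNA at positions 4 and 13 remains stacked.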